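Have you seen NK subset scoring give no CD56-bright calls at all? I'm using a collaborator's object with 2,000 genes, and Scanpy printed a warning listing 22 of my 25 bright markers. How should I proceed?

Zero calls is unsurprising here: Scanpy ignored the 22 missing markers and scored only three. The object was probably subset to 2,000 variable genes.

1. Check adata.raw. If it holds all genes as log-normalized values, rescore with use_raw=True.
2. Otherwise, request the full count matrix, normalize it and transfer the metadata by barcode. Layers won't help, as they are subset too.
3. If markers are still missing, check the identifiers, such as NCAM1 for CD56.
4. Rescore both subsets and compare GZMK, XCL1 and SELL (bright) with FCGR3A, FGFBP2 and SPON2 (dim). NCAM1 itself is poorly detected. If you label by highest score, prefer Adjusted Neighborhood Scoring (ANS) on the pooled NK cells, since Scanpy's control genes match highly expressed markers poorly and can favor one list.

If the full matrix is unavailable, subcluster the NK cells and label provisionally from the remaining markers. In healthy blood, expect roughly 5 to 10% of NK cells to be bright.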